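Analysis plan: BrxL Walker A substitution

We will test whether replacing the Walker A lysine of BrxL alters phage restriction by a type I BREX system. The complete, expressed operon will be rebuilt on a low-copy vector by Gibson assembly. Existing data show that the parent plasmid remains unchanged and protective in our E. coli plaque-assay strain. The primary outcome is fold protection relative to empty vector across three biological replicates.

Mutant and wild-type assemblies will be transformed directly into the plaque-assay strain and stored there. We will omit the customary cloning strain because an intolerant host can select inactivated operons, which would mimic a requirement for the lysine. Only clones verified by whole-plasmid sequencing will enter the analysis. If both assemblies yield varied inactivating mutations, we will change hosts before screening additional colonies or calling the substitution toxic. Because evidence on host tolerance is sparse, any replacement strain must first yield intact, protective clones from a wild-type assembly.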